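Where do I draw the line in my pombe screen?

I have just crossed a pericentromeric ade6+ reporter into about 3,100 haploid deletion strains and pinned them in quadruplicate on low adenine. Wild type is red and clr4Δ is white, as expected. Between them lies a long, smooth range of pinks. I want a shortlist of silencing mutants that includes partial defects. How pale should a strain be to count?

Accepted answer: Draw the line by growth instead. Repin onto PMG lacking adenine and wait until a mild control such as sir2Δ beats wild type, usually around five days at 32°C. Score 1 for strong growth, 2 for intermediate, 3 for marginal and 4 for wild type. Your shortlist is all the 1s and 2s, with no colour filter or extra pink picks. Whiteness identifies strong mutants comparably well, but expect known silencing genes to be severalfold rarer among pinks than among intermediate growers. The evidence is narrow, so check those proportions in your library.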